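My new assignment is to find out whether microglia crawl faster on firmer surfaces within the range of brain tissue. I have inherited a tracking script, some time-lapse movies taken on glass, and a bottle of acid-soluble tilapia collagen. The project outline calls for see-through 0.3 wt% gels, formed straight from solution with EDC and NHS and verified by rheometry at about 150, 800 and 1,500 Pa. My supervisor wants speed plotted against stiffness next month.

Comparing speeds is pointless unless my surfaces differ as intended. By habit I would use 0.5 mol NHS per mol EDC, but that makes stiffness hard to predict here. I'll use 0.1, where the modulus grows steadily before flattening, and add no neutralizing buffer, which would encourage haze. My EDC/NHS pairs will be 22/2.2, 50/5 and 100/10 mM. I won't attempt an extra-soft condition at 10 mM EDC, because it would barely hold together. Since collagen lots vary, I'll confirm all three moduli before filming anything.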